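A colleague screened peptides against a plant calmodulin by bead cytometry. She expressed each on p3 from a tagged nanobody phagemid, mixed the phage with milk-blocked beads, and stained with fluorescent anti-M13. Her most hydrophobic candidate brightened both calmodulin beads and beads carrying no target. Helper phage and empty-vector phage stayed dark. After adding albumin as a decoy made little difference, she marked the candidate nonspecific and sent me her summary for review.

The rejection is premature. Every candidate sample carried the same peptide beside the same long tagged linker, a pairing that can stick to blocked surfaces. Neither dark controls nor albumin separates that from a sticky peptide.

She should replace the tags and amber codon with three alanines, then compare both fusions across matched virion dilutions on target and blocker-only beads, including each vector without peptide. If blank beads dim while target beads stay bright, the candidate stands. Otherwise, persistent background calls for checking bead and blocker binding. This extrapolates from limited ELISA evidence, making the comparison essential.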